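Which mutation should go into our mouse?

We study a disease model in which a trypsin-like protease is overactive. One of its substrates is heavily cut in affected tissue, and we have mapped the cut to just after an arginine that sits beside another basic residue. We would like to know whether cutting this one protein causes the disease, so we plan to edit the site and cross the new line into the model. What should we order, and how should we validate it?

Change only the mapped P1 arginine, the residue just before the cut, to glutamine. This removes the charge and keeps similar bulk. Replacing both basic residues looks safer, but one change can remove most excess cleavage, while two can give a nearly null mouse whose illness mimics your disease. Touch the neighbor only if substantial cutting persists in tissue with the protease unrestrained.

Use cell assays to discard bad candidates, remembering that a protein can be expressed, localize and dimerize normally yet fail in the animal. The decisive check is to compare otherwise normal homozygotes with wild-type, substrate-knockout and protease-knockout mice for survival, histology and a quantitative measure of function. If they resemble the substrate knockout, the allele cannot test rescue. If they resemble the protease knockout, normal cleavage is probably needed, so score rescue before their own defects appear.

This default rests on one protein, and the effect of the number of changes has not been separated from that of the amino acid chosen. Even a single mutant needs those controls.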